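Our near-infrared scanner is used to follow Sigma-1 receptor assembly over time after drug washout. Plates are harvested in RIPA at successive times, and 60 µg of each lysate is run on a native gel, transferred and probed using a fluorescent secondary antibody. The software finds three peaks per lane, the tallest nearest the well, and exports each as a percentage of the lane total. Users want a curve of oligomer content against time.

1. Set aside the exported percentages. They include the peak nearest the well, which is probably non-specific and would raise and flatten your curve. Fluorescence detection reports whatever the primary antibody binds, and a single SDS-PAGE band does not guarantee specificity under native conditions.
2. Scan parental and knockout lanes from one native membrane. This is the deciding check, because a peak that survives deletion of the receptor cannot be counted as receptor.
3. Overlay traces from 25 and 60 µg loads. Expect less top signal with less lysate, but treat that only as supporting evidence. Keep the heavier load only if the peaks remain separate.
4. Include cells given 2 µM BD-1047 for three hours. The middle peak should grow at the expense of the fastest one, marking them as oligomer and protomer respectively.
5. Integrate those two peaks manually, and plot middle area divided by their combined area. This ratio tracks what survives extraction, which may differ from the living cell.
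6. Recheck the knockout after changing antibody or detergent, since this pattern has not been widely tested.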